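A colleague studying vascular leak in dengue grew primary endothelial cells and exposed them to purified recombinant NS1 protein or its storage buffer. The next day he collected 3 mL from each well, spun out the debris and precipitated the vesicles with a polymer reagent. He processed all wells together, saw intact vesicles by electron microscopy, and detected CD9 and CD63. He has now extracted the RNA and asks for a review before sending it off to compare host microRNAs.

The preparation is appropriate, and he should send the samples. A reviewer of dengue vesicle work should always ask whether the cells were shedding virus. If they were, polymer would bring down virions as well, and their RNA would distort the comparison with controls. It would then be worth testing RNase A digestion at 56°C before precipitation, which relies on virions coming apart while vesicles persist.

Here the stimulus was a purified recombinant protein. It supplies no genome and cannot start an infection, so neither set of wells contained dengue virions. Repeating the work with a heating step would spend primary cells and could alter the vesicle contents without improving the answer.

His handling was matched between groups, and his imaging and markers support the presence of vesicles. He can build the small RNA libraries in one batch and run a standard differential abundance analysis, accounting for donor if he used more than one. The findings will describe how NS1 exposure changes the RNA in a precipitated, mixed vesicle fraction.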